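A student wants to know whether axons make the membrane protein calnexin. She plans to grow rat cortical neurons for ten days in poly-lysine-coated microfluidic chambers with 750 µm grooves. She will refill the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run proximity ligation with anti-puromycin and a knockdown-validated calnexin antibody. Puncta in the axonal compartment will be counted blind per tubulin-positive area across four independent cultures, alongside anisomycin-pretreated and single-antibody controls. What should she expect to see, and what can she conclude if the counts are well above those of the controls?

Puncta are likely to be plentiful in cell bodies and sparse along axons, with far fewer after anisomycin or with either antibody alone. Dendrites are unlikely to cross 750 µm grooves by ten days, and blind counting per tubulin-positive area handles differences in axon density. Those points establish that she is counting axons, but which parts of the neuron receive the label? With puromycin in all four reservoirs, the cell bodies do too, and they make most of the protein. Their products need only average about 0.83 µm per second to cross the grooves during the pulse, which is within the range of fast transport. Nothing she plans measures that contribution, and anisomycin would remove it along with any local signal.

A clear excess over the controls would thus mean that newly made protein was detected in axons, leaving open where it was made.

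She should restrict puromycin to the axonal compartment, holding the drug-free somatic side at a higher volume, and image the cell bodies to verify that they are blank. In parallel chambers she should label only the somatic side and count the axonal puncta that result. If axonal labelling beats the inhibitor background while isolation holds, local synthesis is supported, and exceeding the somatic-only counts would strengthen the case.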